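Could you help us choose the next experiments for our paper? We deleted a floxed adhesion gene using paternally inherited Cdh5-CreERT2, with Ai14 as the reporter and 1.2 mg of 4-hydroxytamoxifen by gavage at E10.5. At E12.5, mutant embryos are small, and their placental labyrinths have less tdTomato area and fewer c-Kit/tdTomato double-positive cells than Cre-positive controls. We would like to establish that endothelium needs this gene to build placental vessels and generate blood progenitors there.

Before assigning the phenotype to endothelium, find out whether you also deleted the gene in trophoblast. This driver is active there regardless of which parent supplies it, so a trophoblast defect could reduce both readouts and restrict fetal growth.

1. **Map the expected targets.** Your pulse should label sinusoidal giant cells and syncytiotrophoblast I beside maternal blood, skip syncytiotrophoblast II, and label most fetal endothelium and around 70% of progenitors. Invasive trophoblast around decidual vessels is labeled too.

2. **Verify this in both genotypes.** The pattern rests on little evidence, and the completeness of trophoblast labeling is unknown. Image tdTomato by confocal microscopy with MCT1 for layer I and MCT4 for layer II. Using only MCT4 would wrongly clear the trophoblast. Signal maternal to that band should belong to layer I or large-nucleated giant cells.

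3. **Repeat both measurements.** Measure vessels with Endomucin or CD34 on adjacent sections. Count progenitors only when they have c-Kit and nuclear RUNX and lie within fetal vessels. Your present counts may include giant cells, which express c-Kit strongly. For each population, calculate labeling as reporter-positive, marker-positive cells over all marker-positive cells, using area for syncytia.

4. **Test deletion directly.** Look for loss of the protein or floxed exon's transcript in endothelium and trophoblast. Ai14 recombines readily, so red cells may retain your gene. If trophoblast loses it, seek independent evidence, such as a trophoblast-restricted knockout.

5. **Do not rely on earlier dosing.** An E7.5 pulse misses most labyrinth endothelium and progenitors, yet reaches most fetal macrophages, most parietal giant cells, and some junctional zone trophoblast.

6. **Soften the claim about origin.** Labeled progenitors could have come from aortic endothelium. Hoxa13-Cre is a useful comparison, since it marks allantoic derivatives, including virtually all placental endothelium, but almost no placental hematopoietic progenitors.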